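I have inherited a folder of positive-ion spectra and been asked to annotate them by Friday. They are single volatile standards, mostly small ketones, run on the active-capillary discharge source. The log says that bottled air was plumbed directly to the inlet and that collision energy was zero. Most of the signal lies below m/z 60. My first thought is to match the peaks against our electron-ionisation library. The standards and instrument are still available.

That library would probably mislead me, because it describes radical cations. With so little water, protonation can still dominate, but through m/z 29, probably N₂H⁺. Nitrogen holds protons weakly, so transfer to a ketone frees over 300 kJ/mol and hardly any MH⁺ survives. I shouldn't count on NO⁺ adducts either.

My proper reference is collision-induced dissociation of MH⁺. I'll look for 29 in a low-mass blank, then humidify the air, isolate each MH⁺ and fragment it near 20 V in argon. The evidence for this mechanism is narrow, so I'll assign only the peaks that match.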